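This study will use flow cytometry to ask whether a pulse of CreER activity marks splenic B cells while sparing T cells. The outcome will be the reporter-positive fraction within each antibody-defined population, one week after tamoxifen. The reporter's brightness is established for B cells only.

A positive event requires both recombination and detectable reporter. In the olfactory bulb, a reporter can consistently hide one tagged cell type, and the same is conceivable in spleen. We will therefore first measure our reporter in T cells recombined by CD4-Cre, using identical cytometer settings. If they overlap Cre-negative controls, whether from silencing or insufficient sensitivity, we will repeat the original pulse with a reporter that resolves T cells, keeping driver, dose and timing unchanged. T cells will be classed as spared only when negative with a reporter that demonstrably displays them.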